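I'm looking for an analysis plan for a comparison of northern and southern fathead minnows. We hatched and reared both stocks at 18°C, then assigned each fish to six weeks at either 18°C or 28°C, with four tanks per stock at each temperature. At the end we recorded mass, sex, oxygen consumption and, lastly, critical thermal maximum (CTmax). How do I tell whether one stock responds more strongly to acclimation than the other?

An ordinary factorial analysis will do. Thermal history complicates this work when cool measurements follow warm acclimation or warm CTmax trials, whose effects can outlast a month in cooler water. Your minnows each received a single treatment, and the cool groups have been at 18°C since hatching, so you have no sequence to adjust for.

1. Fit `trait ~ stock * temperature + log(mass) + sex + (1 | tank)`, with a unique label for every tank. Use CTmax in degrees and the natural log of oxygen consumption.
2. Look at the residuals at each temperature, and allow separate variances if their spreads differ.
3. Estimate the warm-minus-cool contrast for each stock. Exponentiate the metabolic contrasts to express them as ratios.
4. Report the stock-by-temperature interaction and its confidence interval. This is the difference between the stocks' responses, so it answers your question directly.

Plot the tank means alongside the fitted values so that readers can see the replication, and describe the results as average plasticity for each stock.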